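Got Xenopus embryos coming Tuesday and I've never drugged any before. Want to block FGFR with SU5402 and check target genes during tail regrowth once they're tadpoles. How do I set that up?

I'd amputate at stage 40 to 42, bathe the tadpoles in SU5402 straight afterwards, and collect tail tips at 24 hours. Assuming these are X. laevis, avoid stages 45 to 47, when regeneration is naturally poor.

1. Before Tuesday, make a 10 to 20 mM stock in DMSO and freeze it at -20 °C in small aliquots, protected from light. Check that your animal approval covers the stages you'll reach.
2. Raise the embryos in 0.1x MMR at 18 to 22 °C, removing dead ones daily. They reach stage 40 about three days after fertilisation at 23 °C, and cooler rearing helps you dodge the weekend.
3. Anaesthetise in about 0.02% buffered MS-222, remove the last third to half of the tail with a fresh scalpel, and rinse in clean medium.
4. Pilot 5, 10, 20 and 40 µM against matched DMSO, with about ten tadpoles in 5 ml per well. Keep them dark and change the solution daily. Include uncut, treated animals to reveal toxicity.
5. At 24 hours, pool 10 to 20 tail tips per sample, cutting about 0.5 mm from the end, straight into TRIzol. Aim for three independent clutches in the real experiment.
6. Run qPCR for the FGF targets dusp6, spry2 and etv4, normalised to odc1 and eef1a1. Check whether your primers detect both the L and S homeologues.
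7. Photograph siblings at three and seven days. Choose the lowest dose that suppresses targets and regrowth without oedema or deaths.

A blocked tail has less regenerating tissue, which can itself lower target expression. To look for direct effects, let tails regrow for 24 to 48 hours, then treat for just 3 to 4 hours. In situ hybridisation is better if you want to see where expression changes.

If nothing responds, check phospho-ERK and try fresh stock. SU5402 also inhibits VEGFR, so confirm key findings with a second inhibitor, such as PD173074.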